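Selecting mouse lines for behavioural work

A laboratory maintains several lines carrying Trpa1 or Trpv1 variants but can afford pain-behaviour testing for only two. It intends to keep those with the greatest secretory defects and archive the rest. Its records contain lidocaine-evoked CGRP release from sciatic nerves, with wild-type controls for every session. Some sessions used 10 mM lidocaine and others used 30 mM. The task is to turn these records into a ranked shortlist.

The ranking should use only the 10 mM sessions. At that concentration, complete loss of either channel cuts release by more than 90%. At 30 mM, wild-type output declines, and a channel-independent process, supported partly by intracellular calcium stores, raises the output of deficient nerves. Even a line lacking both channels can then resemble its controls. Normalising to wild type and pooling all sessions would thus risk archiving the most impaired lines.

For each eligible nerve, calculate evoked release as CGRP in the lidocaine fraction minus CGRP in the preceding buffer fraction. Compare each line with its own controls using a Mann–Whitney test, and rank by fractional loss:

Loss = 1 − (median mutant release / median wild-type release).

Lines measured only at 30 mM remain unclassified until fresh nerves have received a single five-minute exposure to 10 mM at 32°C and pH 7.4. No correction factor can recover the missing distinction. Treat lines with nearly complete loss as tied, because the assay cannot separate failure of one channel from failure of both.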